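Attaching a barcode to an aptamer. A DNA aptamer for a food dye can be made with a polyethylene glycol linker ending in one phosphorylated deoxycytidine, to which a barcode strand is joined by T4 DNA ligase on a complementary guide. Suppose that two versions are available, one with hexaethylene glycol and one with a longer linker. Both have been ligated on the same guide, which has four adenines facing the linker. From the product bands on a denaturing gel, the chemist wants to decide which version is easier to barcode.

Each band reflects how well a linker fits the unpaired stretch of guide facing it. Those bases must either lie within the linker's reach or bulge out of the way. Adenines tend to stay stacked, so a shared adenine guide can penalize the shorter linker and make a usable conjugate look poor.

Give each version its own guide before ranking them. Multiply the linker's extended phosphate-to-phosphate length by 0.79 to estimate its usual span. Then find the number of bases, n, whose stacked span in ångströms comes closest, using d = √[(3.3m)² + (20 sin(17.3° × m))²] with m = n + 1. Hexaethylene glycol usually spans about 19 Å and calls for two bases, whereas four cover about 26 Å.

Fill the positions with thymidines, which tolerate excess length, probably by looping out. Expect them to outperform adenines severalfold at four bases and by tens of times at six across hexaethylene glycol. The rule is poorly established for other linkers, so also try neighboring lengths for the longer one. Finally, compare time courses on each version's best guide, with ligase in slight excess over substrate and ATP no higher than 33 µM.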